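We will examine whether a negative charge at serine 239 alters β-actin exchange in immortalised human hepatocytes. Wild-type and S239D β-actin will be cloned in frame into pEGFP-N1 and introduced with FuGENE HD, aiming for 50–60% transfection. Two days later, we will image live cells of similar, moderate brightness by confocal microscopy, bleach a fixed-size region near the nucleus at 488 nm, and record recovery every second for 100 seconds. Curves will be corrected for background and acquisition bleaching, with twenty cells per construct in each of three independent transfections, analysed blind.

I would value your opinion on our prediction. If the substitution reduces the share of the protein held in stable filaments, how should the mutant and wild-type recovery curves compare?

Let's follow one tagged actin molecule. Over two days it folds, mixes with the cell's own actin and cycles through filaments. If it is free when we bleach, it is replaced within seconds. In a dynamic filament, replacement takes perhaps tens of seconds, while in a stable filament it may stay for our whole recording and count as immobile.

Could the tag put it in the wrong place? This vector attaches EGFP to actin's C-terminus, which can reduce incorporation, and heavy expression can disturb the cytoskeleton. But both constructs carry the same tag, and we are choosing similar, moderately bright cells. To erase the comparison, the tag would have to leave even wild-type almost entirely unincorporated, or affect the mutant very differently. A shared, partial handicap is likelier, and would shrink the gap without reversing it. Seeing wild-type fluorescence along phalloidin-stained fibres would confirm incorporation.

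Our molecule also keeps diffusing during the bleach, so one frame per second will miss much of the free pool's return. That limits diffusion estimates, but barely affects the late signal that reports stable binding.

So, if S239D reduces the stable share, we expect its curve to rise above wild-type early and reach a higher level by 100 seconds, giving a larger mobile fraction and a smaller immobile fraction. Its overall half-time may be shorter too, but need not be, because changing the share in stable filaments doesn't necessarily change the exchange rate of the remainder.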